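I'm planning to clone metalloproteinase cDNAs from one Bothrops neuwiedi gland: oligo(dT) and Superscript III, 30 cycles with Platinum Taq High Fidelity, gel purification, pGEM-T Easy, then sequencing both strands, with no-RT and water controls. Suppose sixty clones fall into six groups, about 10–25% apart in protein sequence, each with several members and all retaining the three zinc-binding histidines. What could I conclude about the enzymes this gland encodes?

My first thought is whether copying errors could create those groups. Reverse transcription and 30 high-fidelity cycles should leave at most a few changes per clone, far short of 10–25% divergence. Template switching can make chimeras, but these would mostly be isolated mosaics, unlikely to form well-separated groups with several members each. The histidines fit intact zinc sites, although activity and presence in venom would need protein work. Primer and amplification bias also mean that clone counts won't give abundance, and other forms may be missed.

So, with clean controls, you could conclude that this gland transcribes at least six distinct metalloproteinase types, probably from several related genes, each encoding a potentially active enzyme.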